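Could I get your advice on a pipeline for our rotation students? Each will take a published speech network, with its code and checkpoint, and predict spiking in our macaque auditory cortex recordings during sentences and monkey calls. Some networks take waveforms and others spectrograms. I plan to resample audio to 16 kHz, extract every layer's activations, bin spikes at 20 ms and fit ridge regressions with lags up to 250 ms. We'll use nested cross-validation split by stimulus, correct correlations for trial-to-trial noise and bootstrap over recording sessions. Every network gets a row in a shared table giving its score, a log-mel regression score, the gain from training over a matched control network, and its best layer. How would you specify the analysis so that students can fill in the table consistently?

We can trace one sound through both the monkey and the network. The monkey may hear call energy above 8 kHz that resampling removes. That could lower scores, but the networks and log-mel baseline share the limit if all receive the same audio. Splitting by stimulus prevents leakage between neighbouring bins, and nested validation already lets us choose the best layer without touching test data.

At any instant, a neuron has heard only the sound so far. A bidirectional network has seen the whole clip, so its score describes prediction without establishing a mechanism, which is acceptable for this table. Timing matters more directly, because networks emit frames with different strides and offsets. If students treat every frame as one 20 ms bin, features will drift away from the spikes.

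Now send the sound through the control, which each student could build differently. In a spectrogram network, it meets a fixed filterbank that already resembles a cochlea. In a waveform network, it meets learned filters that become random. The second control may start lower and show a larger gain without being a better final model, so gain has to be read beside the absolute scores.

Deeper in, the signal may fade or saturate if students use arbitrary random weights or keep normalisation statistics from training. Scrambling everything in a checkpoint could destroy a stored filterbank, while a generic reset could leave custom layers trained. Every version would still yield a plausible number, and cross-validation would not expose the mistake.

I would keep the pipeline with two specifications. First, build each control afresh using the authors' initialisation without loading learned weights, preserve fixed preprocessing, verify that every layer responds to sound, and let it select its own best layer in the inner folds. Second, supply one shared routine that places activations on the 20 ms grid using their true frame times. I am fairly confident that inconsistent controls are the largest risk to the table.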